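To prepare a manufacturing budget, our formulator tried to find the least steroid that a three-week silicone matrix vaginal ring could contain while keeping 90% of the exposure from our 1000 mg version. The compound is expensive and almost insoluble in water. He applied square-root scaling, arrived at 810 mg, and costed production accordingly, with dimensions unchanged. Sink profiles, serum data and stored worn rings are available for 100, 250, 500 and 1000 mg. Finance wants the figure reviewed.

The budget may include much more steroid than necessary. His calculation assumes that diffusion through silicone governs delivery. Yet vaginal fluid amounts to only about 0.5–0.75 mL, and such a compound can apparently saturate it despite ongoing uptake. Beyond some loading, additional drug just stays in the ring, although sink tests continue to show faster release.

The decisive work is to assay the stored rings and plot mass lost against loading. Add aqueous release tests alongside. Overlapping aqueous curves, together with mostly full worn rings that lost far less than in sink medium, suggest a plateau. Equal losses at two worn strengths confirm it, which a closed vessel alone cannot do.

He should then rebuild the estimate in five steps.

1. Describe each sink profile by P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), with burst P0, fast pool A and B = loading − P0 − A. Include measurements from the first eight hours to identify P0.
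2. Preserve those amounts and divide α and β by (1 + γ), choosing γ to reproduce the mean three-week loss. Give every strength its own value, since pooling would conceal the plateau.
3. Fit a smooth relationship, such as a quadratic, between γ and loading. Use it only between 100 and 1000 mg.
4. Supply the slowed rates to a population pharmacokinetic model with log-normal variability on γ and distinct absorption rates for the burst and sustained phases. Estimate it from serum data and individual ring losses together.
5. Refit without one middle strength and predict its total exposure and peak, seeking agreement within 10%. Experience with this method is narrow, and peaks can miss that target.

He can then cost the lowest loading that meets the exposure requirement with a reserve, because loading matters again near depletion. The sink test should remain in use for batch control.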